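Glance at the first meiotic division in certain Arabidopsis double mutants, and you would announce that DNA repair has been restored. The chromosomes look intact. In the second division they fragment, probably because sister chromatids had been holding the broken pieces in place. An early inspection can pass something that is going to fail.

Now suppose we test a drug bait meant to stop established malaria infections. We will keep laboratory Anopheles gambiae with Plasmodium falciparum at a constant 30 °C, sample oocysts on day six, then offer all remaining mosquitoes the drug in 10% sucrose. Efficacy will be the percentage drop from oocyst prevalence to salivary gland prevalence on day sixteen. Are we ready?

Notice that our baseline assumes that everything looking healthy halfway would have finished. Wherever later stages can fail by themselves, that baseline is too high. The oocysts are our intact-looking chromosomes, and reaching the glands is the second division. Every infection that would have failed anyway gets credited to the drug.

And at this temperature most would. In moderate conditions nearly all oocyst carriers develop gland sporozoites, but above 28 °C heat cuts that conversion steeply, to something like one in seven at 30 °C. The number is uncertain, but plain sugar could appear about 85% effective. So add untreated cages from the same feed, at the same temperature. Count oocysts in both arms, then dissect glands daily until prevalence flattens, so that delay isn't mistaken for failure. Divide each plateau by its oocyst prevalence, and judge the drug by comparing those two conversion probabilities.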